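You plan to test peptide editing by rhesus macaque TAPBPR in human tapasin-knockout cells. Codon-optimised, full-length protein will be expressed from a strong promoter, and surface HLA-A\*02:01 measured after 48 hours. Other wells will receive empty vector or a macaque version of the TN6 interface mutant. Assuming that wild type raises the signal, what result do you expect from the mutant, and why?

**Model answer.** The design relies on a small alteration to silence a highly expressed protein. Such changes often leave enough function to sustain a biological response. In flies, a deletion long regarded as eliminating the receptor Draper leaves some protein, which probably explains why neurons are still mostly pruned and the receptor seems partly redundant.

The macaque mutant may likewise score well above vector, falsely suggesting that editing survives. Its human counterpart loses binding to folded MHC-I but, with the native transmembrane domain and tail, rescues broadly as well as wild type, probably by chaperoning nascent molecules. I would therefore expect rescue, although across species this remains a suspicion.

Human rescue becomes TN6-sensitive when the luminal domain is carried to the surface on the HLA-G transmembrane domain. I would make both macaque proteins in that format, verify total and surface expression, and calculate (mutant − vector)/(wild type − vector). Only with clear wild-type rescue and a mutant score near zero would I use the signal as a proxy for editing.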